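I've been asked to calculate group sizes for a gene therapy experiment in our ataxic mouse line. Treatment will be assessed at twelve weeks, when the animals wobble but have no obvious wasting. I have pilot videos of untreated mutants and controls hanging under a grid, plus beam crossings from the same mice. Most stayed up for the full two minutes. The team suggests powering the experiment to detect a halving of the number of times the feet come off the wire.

Before calculating anything, I need to know which way recovery points. Healthy mice roam and sometimes swing from their front paws, while ataxic ones keep their back feet fixed and stop briefly. Successful therapy could therefore increase hindlimb releases, and the proposed target could reward deterioration. Latency has little room to improve.

I'll have the clips rescored blind, counting hindpaw releases with the forepaws holding as provisionally favourable. Missed grasps, slips straight into falls and forelimb releases get separate columns. Pause count and duration will be unfavourable outcomes. I'll try a 1 s minimum and fix it on coded clips, since 3 s would miss many stops. Where hang times vary, I'll divide by them.

Support for this reading is slim, so I'll check Spearman correlations with beam slips inside each genotype. If releases go with more slips, I must reconsider.

Only then will I choose the endpoint and simulate group sizes from the pilot variability, defining benefit as movement toward control values. I'll retain the beam too, because changes in fatigue or exploration could also shift these scores.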